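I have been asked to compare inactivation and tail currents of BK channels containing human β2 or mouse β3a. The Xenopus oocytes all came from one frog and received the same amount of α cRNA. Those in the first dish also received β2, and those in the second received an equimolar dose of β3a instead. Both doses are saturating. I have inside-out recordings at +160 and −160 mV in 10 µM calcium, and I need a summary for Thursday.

I should fit each dish's currents directly, extracting the inactivation time constant, the steady fraction and the tail decay for every patch.

Do the equal doses need correcting? They would if both β cRNAs shared an oocyte. Human β2 then outcompetes mouse β3a roughly fourfold or more, so I would need excess β3a and a fitted factor converting injected ratios into effective ones. But each of my oocytes contains only one kind of β subunit, so nothing competes. I will keep the doses, average within each group and compare them as usual.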